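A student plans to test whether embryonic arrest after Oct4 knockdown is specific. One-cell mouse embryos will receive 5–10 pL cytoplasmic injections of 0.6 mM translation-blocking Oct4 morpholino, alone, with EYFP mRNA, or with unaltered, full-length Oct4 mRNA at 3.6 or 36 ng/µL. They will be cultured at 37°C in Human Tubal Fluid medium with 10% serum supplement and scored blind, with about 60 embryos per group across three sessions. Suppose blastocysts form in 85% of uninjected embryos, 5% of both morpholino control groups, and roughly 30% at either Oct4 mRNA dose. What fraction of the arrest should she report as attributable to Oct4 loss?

The telling detail is that a tenfold increase in Oct4 mRNA gives no better rescue. It is tempting to treat this as saturation, calculate (30 − 5)/(85 − 5) = 31%, and assign the remaining arrest to off-target effects. That assumes the mRNA restores the right amount of Oct4 at the right time and does no harm.

Could excess Oct4 be masking the rescue? Early development is sensitive to Oct4 dosage, and injected mRNA bypasses normal transcriptional control. If overexpression were the only limit, the higher dose should do worse, so the equal results argue somewhat against it. But the low dose could supply too little and the high dose too much, and with about 60 embryos per group, each 30% is uncertain by roughly 12 percentage points. EYFP mRNA controls for injecting RNA, but cannot reveal harm from Oct4 protein. Overexpression therefore remains possible.

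Too little Oct4 is at least as plausible. The unaltered, full-length transcript retains the morpholino's target site. At roughly 8 or 80 nM against 600 µM morpholino, it is far too scarce to soak up the morpholino, but its own translation could be largely blocked. It also decays over the days needed to reach the blastocyst stage. Too much, too little or mistimed protein would each leave embryos arrested even if the morpholino were perfectly specific.

She should report that Oct4 mRNA raised blastocyst formation from 5% to about 30%, reversing roughly 31% of the deficit. This supports a specific contribution from Oct4 loss, but the true fraction could be anywhere from about that value to nearly all. To narrow it, she should titrate a morpholino-resistant mRNA, inject each dose alone to test for harm, compare Oct4 staining with uninjected embryos, and include a mismatch morpholino.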